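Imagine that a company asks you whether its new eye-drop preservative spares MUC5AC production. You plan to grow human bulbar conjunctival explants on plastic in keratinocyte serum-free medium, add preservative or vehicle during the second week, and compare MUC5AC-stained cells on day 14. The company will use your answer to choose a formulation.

A quick verdict of "still positive, so production is spared" would credit the preservative with sparing something your controls had largely lost. Untreated outgrowths stain and release mucin on day 14, with no detectable MUC5AC message and scarcely any full-size protein in lysates. So blot untreated cultures first, at days 7 and 14. Load 12 µg of reduced lysate on a 3–8% Tris-acetate gel, and compare the 500 kDa smear per microgram with each donor's fresh dispase-isolated cells. If it has nearly disappeared, don't choose a formulation with that model.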